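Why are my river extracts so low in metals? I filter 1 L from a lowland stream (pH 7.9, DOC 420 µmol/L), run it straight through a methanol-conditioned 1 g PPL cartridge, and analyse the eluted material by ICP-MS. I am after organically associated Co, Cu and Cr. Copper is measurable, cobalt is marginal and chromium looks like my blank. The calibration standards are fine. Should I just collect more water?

Before hauling more water, take your filtrate down to pH 2 with trace-metal-grade HCl, checking with a meter. At 7.9 most of the ligands carry negative charge, and PPL lets them through with the metals attached. Extra litres would be extracted just as inefficiently.

Some complexes will dissociate, but you keep around four times as much organic matter. Multiply that by the change in metal per carbon to get your gain. For cobalt this is about 4 × 1, and for copper about 4 × 0.5. Chromium can rise tens of times from almost nothing, although its blank will still matter.

Follow your methanol conditioning with 0.01 M HCl, load slowly, and rinse with two cartridge volumes of that acid. Dry under nitrogen before eluting with 5 mL or more of methanol.

Few rivers underpin those numbers, so try your stream both ways in replicate. You may still recover only around a tenth or less of the dissolved copper and cobalt. Call it "PPL-extractable at pH 2", and keep an unacidified extraction if intact complexes matter.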